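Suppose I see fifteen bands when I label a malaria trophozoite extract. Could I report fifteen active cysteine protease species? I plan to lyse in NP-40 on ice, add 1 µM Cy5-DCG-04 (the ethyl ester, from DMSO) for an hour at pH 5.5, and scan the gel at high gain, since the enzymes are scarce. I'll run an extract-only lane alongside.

Best answer: Autofluorescence is the obvious concern at high gain, but your extract-only lane will reveal that. The less obvious issue is that you're borrowing a reagent tailored for living cells. A group added to get a compound through membranes may stay attached in a lysate, and the compound need not have the selectivity of its unmasked form.

Here that group is the ethyl ester. Left on, it probably deprives the probe of a carboxylate that aids positioning in the active site. Most of your fifteen bands could be nonspecific, while a faint real target goes unseen beneath them.

Remove the ester first, which can make labelling more specific. Give the probe one hour in 10 mM NaOH with 10% DMSO, immediately before use, and no longer, since base can damage it. Run acid and ester at equal protein loads, each with and without a 30-minute preincubation in 10 µM E-64. Competition identifies the background, and hydrolysis should reduce it. Report only the bands that E-64 removes.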